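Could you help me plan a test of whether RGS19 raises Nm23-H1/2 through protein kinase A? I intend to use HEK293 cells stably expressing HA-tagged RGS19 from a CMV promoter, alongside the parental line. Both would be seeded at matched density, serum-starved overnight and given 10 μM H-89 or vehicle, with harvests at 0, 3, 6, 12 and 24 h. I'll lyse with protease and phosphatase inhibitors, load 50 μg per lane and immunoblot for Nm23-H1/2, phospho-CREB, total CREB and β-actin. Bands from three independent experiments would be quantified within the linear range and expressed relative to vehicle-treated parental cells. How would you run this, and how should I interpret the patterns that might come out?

An inhibitor experiment places a kinase downstream of a stimulus only if the stimulus stays constant. That is easy to assume for an added ligand. Here the stimulus is continuing transcription from a CMV promoter, whose enhancer contains cAMP response elements bound by CREB/ATF factors. H-89 could therefore reduce RGS19 production itself. Other factors also drive CMV in HEK293 cells, so complete shutdown is unlikely, but a partial decline over 12–24 h is credible and could explain a modest fall in Nm23. Phospho-CREB would fall either way, and actin and total CREB would not distinguish the explanations.

In addition, 10 μM H-89 inhibits other kinases, including the CREB kinase MSK1, so lower phospho-CREB does not establish that PKA was the relevant target.

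The time course should therefore include an anti-HA blot at every harvest, with time-matched vehicle controls and ideally NME1/2 mRNA, since existing Nm23 protein may decay slowly. Key points should be repeated with PKI expression or PKA catalytic-subunit knockdown, again checking HA. If the Nm23 excess over parental cells shrinks under both treatments while HA-RGS19 holds steady, PKA is supported as necessary for the effect. If HA-RGS19 falls before or alongside Nm23, the result cannot order the pathway, and RGS19 should be expressed from a less cAMP-responsive promoter such as EF1α. An equal proportional fall in both lines suggests a basal requirement or toxicity. Unchanged Nm23 protein and mRNA despite suppressed phospho-CREB argue against PKA dependence, while unchanged phospho-CREB leaves inhibition unproven.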